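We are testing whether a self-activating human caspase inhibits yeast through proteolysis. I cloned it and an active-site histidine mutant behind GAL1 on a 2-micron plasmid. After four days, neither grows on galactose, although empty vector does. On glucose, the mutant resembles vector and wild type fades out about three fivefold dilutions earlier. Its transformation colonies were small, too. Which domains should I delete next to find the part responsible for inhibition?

Hold off on deletions, since your glucose plate already points toward proteolysis. Three fivefold steps amount to 5^3, or roughly a hundredfold, between constructs differing at one catalytic residue. Basal transcription from a multicopy plasmid could supply enough protease to do that, and the small colonies fit. The galactose result does not contradict it, because full induction may overwhelm cells even with a severely impaired enzyme.

First, establish that the gap repeats. Use new, independent transformants maintained in selective glucose throughout, equalize them to an OD600 of 1.0, and spot 4 µL of each dilution on both sugars. Grow them at 30°C for three to five days. Base your conclusion on the condition where the mutant grows and wild type is inhibited.

Next, induce briefly and confirm the mutant by immunoblot.

Finally, substitute the catalytic cysteine as well. If this double mutant accumulates similarly and permits galactose growth, residual cleavage is implicated. Until then, that explanation is only an inference, and noncatalytic stress at high expression remains possible.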